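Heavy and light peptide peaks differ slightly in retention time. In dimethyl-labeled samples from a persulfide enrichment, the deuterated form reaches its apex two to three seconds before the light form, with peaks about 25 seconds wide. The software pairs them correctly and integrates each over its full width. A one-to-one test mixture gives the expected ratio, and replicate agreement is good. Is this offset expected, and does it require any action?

Yes, the offset is expected, and it needs no action. Deuterated peptides interact slightly less strongly with reversed-phase columns, so they usually elute just ahead of their light partners. Two to three seconds on a 25-second peak is ordinary for dimethyl labeling and has nothing to do with the persulfide enrichment.

The shift would matter if ratios were taken from a single scan or a narrow shared window, because the heavy form dominates the front of the peak and the light form dominates the tail. Your software integrates each peak in full, and the correct one-to-one ratio and good replicate agreement confirm that the quantification is working.

You may see somewhat larger offsets for peptides with several lysines, since each adds another labeled site. That is also normal. Keep your current settings and carry on with the real samples, and save the one-to-one result in case a reviewer asks.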